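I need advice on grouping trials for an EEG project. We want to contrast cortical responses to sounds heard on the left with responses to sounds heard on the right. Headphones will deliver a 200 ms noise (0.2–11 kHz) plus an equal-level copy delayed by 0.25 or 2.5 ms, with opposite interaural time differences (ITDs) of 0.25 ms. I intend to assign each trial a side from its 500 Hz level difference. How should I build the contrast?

A contrast built on those labels would put most 2.5 ms trials in the wrong group, and pooling the delays could cancel a real effect. At 2.5 ms, your chosen frequency favors the lag by several decibels while listeners mostly hear the lead.

Settle the labels first. Evaluate 2|cos(πf(D+T))| for the lead-side ear and 2|cos(πf(D−T))| for the other over all stimulus frequencies f, with D the delay and T the ITD magnitude. Your short delay favors the lag throughout, which likely accounts for its being heard there. Your long delay gives alternating level differences.

For that condition, get the direction from timing during envelope rises. Compute instantaneous ITDs from Hilbert phases in 64 gammatone channels between 0.2 and 1.5 kHz. Standardize the envelope derivative within the overlap for each channel and ear, giving z. Multiply the ears' weights, each 1/(1+exp(−z)), and read the shift in the weighted histogram averaged over channels and 100 tokens.

Assign 0.25 ms trials to the lagging side and 2.5 ms trials to the leading side, then calculate the left–right contrast within each delay.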